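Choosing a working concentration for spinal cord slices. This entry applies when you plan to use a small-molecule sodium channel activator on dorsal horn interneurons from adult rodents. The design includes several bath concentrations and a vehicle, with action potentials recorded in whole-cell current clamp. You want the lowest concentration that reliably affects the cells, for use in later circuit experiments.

The natural first choice is to count spikes during long steps at each dose. In juvenile mouse CA1, such counts can miss Hm1a even as threshold falls and synaptic spike probability climbs. A similar blind spot could push your chosen dose too high, so compare assays first.

1. Alternate long steps, 10 ms somatic pulses and afferent shocks within each cell, so that cell differences cannot favor one test.
2. Set pulses and shocks to 50% firing and leave them there during treatment, since readjusting would cancel a probability change.
3. Also take threshold at 10 mV/ms from brief rheobase pulses, as it costs little.
4. Monitor the afferent volley and field response, because the drug may also alter the input.
5. Compare groups with time-matched vehicle, as a few trials cannot classify one cell.

If steps reveal low doses as clearly as the other tests, keep steps. If they lag and brief pulses work, use pulses. If only shocks separate drug from vehicle, choose the concentration by synaptic spike probability.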